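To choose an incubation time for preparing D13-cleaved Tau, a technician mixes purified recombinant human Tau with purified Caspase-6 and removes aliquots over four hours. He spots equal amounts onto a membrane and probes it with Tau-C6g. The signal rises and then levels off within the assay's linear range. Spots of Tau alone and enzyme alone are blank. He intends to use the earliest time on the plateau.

**1. What is the usual reading, and when is it flawed?**

Signal is taken to mean cleavage. That fails in paraffin brain sections, where Tau-C6g can stain without its epitope and a denaturing blot against digested Tau is preferable.

**2. Does that problem arise here?**

It does not. The mixture contains two purified proteins, neither reactive alone, and no tissue to supply a cross-reacting target.

**3. How should he proceed?**

He should read the spots as relative amounts of cleaved Tau, subtract background, plot intensity against time and choose the start of the plateau as planned.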